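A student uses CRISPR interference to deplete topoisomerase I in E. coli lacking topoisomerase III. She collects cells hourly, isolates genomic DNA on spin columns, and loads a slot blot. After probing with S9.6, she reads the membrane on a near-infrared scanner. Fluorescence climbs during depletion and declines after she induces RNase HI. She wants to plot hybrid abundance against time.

**1. Can fluorescence be plotted directly as hybrid abundance?**

No. The scanner records bound antibody, and S9.6 binds double-stranded RNA only about five to six times more weakly than hybrids. Such RNA can persist through column purification because RNase A prefers single strands. Her present curve describes S9.6-reactive material.

**2. Does the decline after induction settle its identity?**

It does not. R-loops may cause structured RNA fragments to accumulate, so removing R-loops inside cells could lower both. That mechanism is unproven, but she can measure the RNA contribution by comparing mock-treated and RNase III-treated portions.

**3. How should she obtain each point?**

She should give two 300 ng portions about 2 units of RNase III each and supplement one with RNase H. After three hours at 37°C, she extracts with phenol/chloroform, precipitates with ethanol, and loads equal amounts on one membrane. She plots the RNase III reading minus the two-enzyme reading, which should itself be close to blank. Every time point needs its own pair because contamination may change during depletion.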